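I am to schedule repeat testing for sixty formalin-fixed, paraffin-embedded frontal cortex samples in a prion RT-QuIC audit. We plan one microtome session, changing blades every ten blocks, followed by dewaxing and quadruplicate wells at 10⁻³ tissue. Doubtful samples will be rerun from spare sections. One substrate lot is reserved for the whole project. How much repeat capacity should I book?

Lot changes between runs needn't concern me, since there won't be any.

But my repeats share their early handling with the originals. Repetition can weed out chance events, while anything introduced before the material was divided may simply be reproduced.

Spare sections will have met the same used blade, so prions from an earlier block could appear twice and pass as confirmation. And at 10⁻³, dewaxed negatives react in some laboratories, for uncertain reasons. False positives threaten me more than inhibition does, and I can't estimate repeats until I've dealt with them.

So I'll order two new blades per block, one for defacing and one for sampling. I'll book a titration first, with known positives and dozens of matched negatives, cleanly recutting any reactive negatives before fixing the best-separating dilution. My first candidate is 10⁻⁴ tissue, or 1:1,000 of a 10% homogenate. The frequency of lone reactive wells there will guide the booking. Each such sample needs four more wells, with all eight judged together, and a second microtome slot for a clean recut and retest.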